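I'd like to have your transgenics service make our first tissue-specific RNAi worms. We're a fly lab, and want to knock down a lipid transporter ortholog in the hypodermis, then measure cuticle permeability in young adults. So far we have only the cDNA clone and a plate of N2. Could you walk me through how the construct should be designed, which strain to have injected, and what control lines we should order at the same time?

I'd inject N2 with a hairpin driven by dpy-7syn1, a hypodermal promoter lacking native dpy-7's weak seam cell activity. Although worm RNAi is systemic, this design can silence the hypodermis while sparing the adjacent seam. Some hairpins do spread, so check yours with reporters.

Choose 400 to 700 bp of the worm ortholog's cDNA, shared by all isoforms and lacking 20-base matches to other genes. Clone it as an inverted repeat around an intron, after the promoter and an outron, and before a p10 or unc-54 3′ UTR. Grow it in a stable strain at 30°C and verify the final prep. Have it injected at 20 to 50 ng/µl with a red marker, avoiding rol-6, which alters the cuticle.

Order about three lines of each in the same background:

- The target hairpin is your main experiment.
- A second, nonoverlapping hairpin tests for off-target effects.
- A GFP hairpin controls for the array and dsRNA.
- A promoter-driven fluorescent reporter confirms expression, including whether seam cells are excluded.

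Cross the GFP hairpin into hypodermal and seam GFP reporters, comparing siblings at identical exposure. Only the hypodermis should dim. If the seam dims too, retest in sid-1(qt9) from the CGC. Restored signal indicates spread, so use that background. Continued silencing suggests promoter leakage.

Score Hoechst 33258 uptake in synchronized young adults, with non-array siblings and a leaky bus-8 mutant for comparison. Handle them gently, since damaged worms stain.

For a quick pilot, feed RNAi to an rde-1 mutant rescued in the hypodermis, such as NR222. Feeding also lets you start later if the hairpin kills larvae.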